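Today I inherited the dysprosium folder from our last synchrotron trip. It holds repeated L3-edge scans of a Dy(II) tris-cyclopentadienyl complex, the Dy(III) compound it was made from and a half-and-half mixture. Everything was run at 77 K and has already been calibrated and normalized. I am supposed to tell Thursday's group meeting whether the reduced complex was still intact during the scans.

A quick peak comparison could make me label good material oxidized, since this 4f⁹5d¹ ion should shift by 1 eV at most. I will instead take d²μ/dE² of each spectrum, keeping the grid and light smoothing identical. The Dy(III) compound should have an extra minimum 2–3 eV below its absorption maximum, marking a shoulder that reduction removes. The mixture should have a shallower one. If I see both, but none in the reduced sample at similar noise, I can report predominantly Dy(II). I cannot quote purity, because the detection limit is unknown.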